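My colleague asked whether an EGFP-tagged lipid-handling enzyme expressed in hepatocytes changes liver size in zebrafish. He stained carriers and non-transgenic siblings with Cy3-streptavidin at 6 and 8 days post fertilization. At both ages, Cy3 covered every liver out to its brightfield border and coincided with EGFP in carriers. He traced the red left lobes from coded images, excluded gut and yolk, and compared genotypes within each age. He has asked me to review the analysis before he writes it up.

These images arise because hepatocytes are rich in endogenous biotin, which streptavidin binds. A red outline therefore represents the liver for as long as the whole organ keeps that property.

Some transgenes break this link. Livers overexpressing UHRF1 stop staining between days 5 and 7 while sibling livers continue, making the affected organs look tiny or absent. In such a line, I would ask for EGFP outlines in carriers and Cy3 outlines in siblings, supported by agreement between the labels at an age when carriers display both.

In his larvae, however, Cy3 extends to the anatomical border in both genotypes at both ages, and no green tissue is left unstained. The stain is missing nothing, so changing labels would gain him nothing. His choice of Cy3 for all animals is sound, as are the coded tracing and the exclusion of neighboring tissues.

He should keep his measurements and report the genotype difference at each age with its confidence interval. The methods should call the quantity projected left-lobe area and mention that staining was complete. He can go ahead and write it up.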